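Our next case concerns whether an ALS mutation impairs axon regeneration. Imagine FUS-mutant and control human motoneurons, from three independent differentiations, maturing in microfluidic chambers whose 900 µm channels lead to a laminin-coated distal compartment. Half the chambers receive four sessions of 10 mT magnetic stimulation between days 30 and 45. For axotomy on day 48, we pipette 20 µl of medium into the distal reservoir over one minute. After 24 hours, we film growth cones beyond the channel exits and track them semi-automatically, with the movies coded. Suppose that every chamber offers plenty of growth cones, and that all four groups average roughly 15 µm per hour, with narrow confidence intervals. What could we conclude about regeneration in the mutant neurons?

Everything depends on what the 20 µl of medium does to the axons. Microfluidic axotomy usually relies on vigorous aspiration that drags an air interface through the distal compartment, or on forceful flushing. Here the flow is only about 0.33 µl per second. Even if all of it crossed a compartment roughly 1.5 mm wide and 100 µm high, the wall shear would be around 0.1 Pa, less than endothelial cells ordinarily experience in arteries. Delivery into an open reservoir makes it gentler still.

The other materials favour survival. Laminin anchors axons to the surface, the narrow 900 µm channels strongly resist flow, and fresh medium simply feeds the growth cones. Tearing deep within the channels is therefore implausible, and debris would not advance steadily in a movie. The real concern is uncut axons. A few survivors would only dilute a difference, but this step, which resembles a routine feed, should leave nearly all of them intact.

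The readout cannot reveal that failure. By day 48, axons will already have populated the distal compartment, and their growth cones will still be there a day later. Plentiful growth cones moving at 15 µm per hour are entirely compatible with uninjured extension. Coding the movies and obtaining narrow intervals only make that measurement more reliable.

Nothing can therefore be concluded about regeneration. The likeliest reading is that mutant and control axons extend at similar speeds without injury, with no evident effect of magnetic stimulation on that speed. The experiment needs a real cut, such as repeated vacuum aspiration and refilling of the distal compartment. The same fields should be imaged before and immediately afterwards to confirm clearance to the channel exits and intact proximal axons. The fraction of axons that re-emerge, their delay and their regrown length should then be scored alongside speed.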